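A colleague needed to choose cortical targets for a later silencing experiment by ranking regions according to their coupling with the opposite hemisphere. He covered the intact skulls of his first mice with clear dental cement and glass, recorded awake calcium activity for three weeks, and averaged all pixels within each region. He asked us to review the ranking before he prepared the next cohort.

Clear cement is the usual first choice, but it can set around bubbles, making a hidden region and its partner seem weakly coupled. He should mask defects and their mirror pixels, then rank again.

For the next cohort, he should use NOA61 optical adhesive under the coverslip, remove every bubble while it is liquid, and only then cure it with UV, shielding the eyes. EDTA is unnecessary, and urea/detergent clearing usually deteriorates. Because success varies by lab, he should confirm weekly that his windows remain clear and unobstructed.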